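Does less urine mean better rehydration? It may not after a concentrated milk drink, whose unabsorbed carbohydrate holds water in the bowel. Intake minus urine counts this water as a gain, even when it leaves in stool, and can rank drinks wrongly.

Similarly, titration of beads loaded with quantum dots finds extra acid groups although capacity for attaching molecules falls. The dots probably cover useful sites, while their coating supplies groups that protons can reach and larger molecules cannot.

Both totals include a bystander that can dictate the comparison.

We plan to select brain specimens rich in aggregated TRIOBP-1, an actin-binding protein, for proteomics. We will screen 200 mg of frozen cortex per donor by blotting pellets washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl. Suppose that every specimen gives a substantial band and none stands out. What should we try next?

Insolubility is another broad measure in which an abundant contributor can bury a scarce one.

- The pellet band matches the fluid score or titration.
- Aggregates match absorbed water or usable sites.
- Actin-bound TRIOBP-1 probably matches stool water or inaccessible groups.

Choosing the darkest bands could discard the best specimens, since the signal can be halved where aggregates are commoner.

These gentle pellets may consist mainly of functional protein, and raising sarkosyl alone may not suffice. Try the whole harsher sequence: 0.5% Triton, 1.6 M sucrose, 1 M NaCl with DNase for 16 hours, then 0.5% sarkosyl twice. Establish that actin disappears while a known aggregate survives, and select the specimens that still show TRIOBP-1.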